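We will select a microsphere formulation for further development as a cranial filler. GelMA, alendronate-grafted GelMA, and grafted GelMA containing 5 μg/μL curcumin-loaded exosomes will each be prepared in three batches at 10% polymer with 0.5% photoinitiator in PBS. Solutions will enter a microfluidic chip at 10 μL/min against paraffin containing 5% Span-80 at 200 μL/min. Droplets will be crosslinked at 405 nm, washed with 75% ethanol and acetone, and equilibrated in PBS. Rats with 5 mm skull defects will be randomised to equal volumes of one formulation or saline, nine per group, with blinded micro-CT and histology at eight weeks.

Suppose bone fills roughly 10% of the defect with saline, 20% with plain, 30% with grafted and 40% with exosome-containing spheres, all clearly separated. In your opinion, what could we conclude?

Your polymer first meets the oil at the chip junction, where grafting or exosomes could alter viscosity and interfacial tension, and hence droplet size. With the same polymer concentration, surfactant and flow rates, I would expect modest shifts. A 10% change in diameter changes surface-to-volume ratio by about 10%, which is unlikely to take bone fill from 20% to 30% or 40%. Any such shift is also part of the formulation you are selecting.

An exosome in that droplet is then trapped by crosslinking and washed with 75% ethanol and acetone. These solvents penetrate such small hydrogels within seconds to minutes, disrupt lipid membranes and dissolve curcumin. Covalently grafted alendronate stays, but many vesicles probably reach the rat damaged and depleted of drug, although their proteins and RNA may remain trapped. That substantially limits any explanation of the benefit. It doesn't undo the ranking, because the rats received the finished, washed products.

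You could conclude that plain spheres improve bone fill over saline, grafted spheres do better, and the exosome-containing formulation is the best of those tested at eight weeks in this model. I would take that one forward. You could not yet credit its extra ten percentage points to intact exosomes or curcumin delivery. Before making that claim, measure vesicle integrity and curcumin content after washing, and compare an aqueous wash and unloaded exosomes during development.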